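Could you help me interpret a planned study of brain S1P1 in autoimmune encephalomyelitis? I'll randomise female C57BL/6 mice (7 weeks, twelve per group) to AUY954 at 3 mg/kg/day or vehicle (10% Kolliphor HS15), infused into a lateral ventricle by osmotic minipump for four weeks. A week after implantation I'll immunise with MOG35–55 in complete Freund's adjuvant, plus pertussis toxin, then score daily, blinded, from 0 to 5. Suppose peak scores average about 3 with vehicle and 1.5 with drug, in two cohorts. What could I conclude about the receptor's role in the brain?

Let's start with why ventricular infusion is trusted to localise an effect. It earned that reputation largely with peptides and similar agents, given in tiny amounts, that cross the blood–brain barrier poorly and are quickly diluted or destroyed once they reach blood. Does our drug have those properties? AUY954 is a lipophilic, orally active S1P1 agonist that persists in the circulation. Mouse cerebrospinal fluid also turns over within a few hours, draining to blood and cervical lymph nodes, so we should expect much of the infusion to leave the brain.

How much would have to escape to matter? For a 20 g mouse we are delivering 60 µg daily, and 3 mg/kg/day is already a full systemic dose. As a rough estimate, even a third of that could substantially lower circulating lymphocytes by preventing their exit from lymph nodes. We also start a week before immunisation, so that block would be in place as the MOG-reactive T cells are primed. Keeping those cells out of the spinal cord could by itself halve the score, and a second cohort would reproduce the same confound.

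We also have to consider the direction of the effect. Sustained agonism can internalise S1P1, so even a truly central benefit could reflect either more or less receptor signalling.

We could therefore conclude that AUY954 reduces disease, but not that brain S1P1 is responsible. The likeliest finding is a fall in blood T cells, with peripheral immunosuppression explaining much or all of the protection. We should count blood T cells and measure plasma drug before immunisation and around onset, find a ventricular dose low enough to leave counts unchanged, and compare it with the same dose infused subcutaneously. Protection by the ventricular route alone would support a central action, and losing it after astrocyte-specific S1P1 deletion would help identify the target.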